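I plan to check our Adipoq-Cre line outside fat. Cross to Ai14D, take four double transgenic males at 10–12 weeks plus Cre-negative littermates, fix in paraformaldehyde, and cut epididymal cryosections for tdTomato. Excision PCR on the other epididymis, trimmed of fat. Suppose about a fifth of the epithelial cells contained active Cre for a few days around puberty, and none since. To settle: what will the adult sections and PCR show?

Let's follow one epithelial cell from puberty. Cre enters its nucleus and, over a few days, has ample opportunity to remove the STOP cassette. Cre then disappears, but the deletion stays, and the CAG promoter keeps driving tdTomato. When the cell divides, its daughters inherit the deletion. This epithelium expands and then renews slowly, so the labelled fraction should hold unless those cells grow or die differently, which we have no reason to expect. At collection, fixation preserves the accumulated protein, and handling cannot reverse the excision.

We might worry that Ai14 recombines unusually easily. It is a sensitive reporter, so another floxed allele might be deleted in fewer cells. Here, though, that sensitivity helps us record a real, brief pulse, and Cre-negative littermates will expose any spontaneous labelling.

Our other concern is a recombined adipocyte that survives trimming and enters the PCR tube. A few could produce a band on their own, so PCR alone cannot locate the event. They would not be mistaken for duct epithelium in sections.

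We should see roughly a fifth of the epithelial cells brightly tdTomato-positive, perhaps somewhat fewer if excision was incomplete, scattered or in small clonal patches, with any adjoining fat also red. PCR should show the excised product, plus the intact allele if our primers detect it, while Cre-negative littermates show neither red cells nor excision. The sections will establish that Cre acted in the epithelial lineage, even though the adult cells no longer contain it, but they won't date the event.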